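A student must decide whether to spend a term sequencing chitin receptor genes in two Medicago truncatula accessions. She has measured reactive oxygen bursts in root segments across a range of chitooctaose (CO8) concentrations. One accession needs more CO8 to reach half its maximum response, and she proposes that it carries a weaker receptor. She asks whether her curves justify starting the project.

First repeat both curves with 1 mM acetazolamide, applied for 30 minutes beforehand and included again with the CO8.

**Question 1. Why must this precede the sequencing decision?**

Medicago root chitinases can cut about half the CO8 into weaker elicitors within 10 minutes. An accession that digests it faster could appear to have a poorer receptor. Acetazolamide inhibits these enzymes, preserving more CO8 and strengthening the burst.

**Question 2. Could she simply rinse or pretreat the roots?**

She cannot rely on either alone. Living tissue can retain and keep secreting chitinases, so protection must continue while the response develops.

**Question 3. What would support her proposal?**

She should test each accession with inhibitor and with matched solvent, subtract the corresponding CO8-free blanks, and fit half-maximal concentrations with separate maxima. A gap that closes with inhibitor points toward degradation. A persistent gap makes perception or signaling worth pursuing, although it does not prove a receptor defect. Because protection is partial, she should also compare CO8 loss between accessions by mass spectrometry before committing.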